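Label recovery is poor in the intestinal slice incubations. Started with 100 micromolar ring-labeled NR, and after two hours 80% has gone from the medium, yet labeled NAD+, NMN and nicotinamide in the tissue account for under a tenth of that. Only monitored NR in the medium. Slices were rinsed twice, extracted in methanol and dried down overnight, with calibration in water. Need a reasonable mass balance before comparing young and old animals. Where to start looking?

Start with the medium. Intestine readily cleaves NR, so your missing label is probably sitting there as nicotinamide.

- Reanalyze saved medium and rinses for labeled nicotinamide and nicotinic acid, which bacteria can produce. Incubate NR without slices too, especially if there's serum.
- Check quantitation next, since water calibration ignores ion suppression. Spike tissue before extraction and after reconstitution to separate losses from suppression, then use matrix-matched standards or distinguishable isotopic internal standards.
- Reduce handling losses with one quick, ice-cold rinse, and inject extracts directly or dry briefly without heat.

On the next run, sample at 0, 30 and 120 minutes and total the nanomoles across medium, rinse and tissue. I'd accept 80 to 120% recovery. If you're still short, add tissue NR, NADH, NADP(H), NAAD and methylnicotinamide.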